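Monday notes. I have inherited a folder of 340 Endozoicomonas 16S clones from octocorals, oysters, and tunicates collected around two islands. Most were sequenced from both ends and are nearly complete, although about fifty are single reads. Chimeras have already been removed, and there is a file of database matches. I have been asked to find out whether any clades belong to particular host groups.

My first impulse is to put everything in one tree. But what is a tip? It is one gene copy, and these bacteria can hold divergent paralogs. An apparent oyster lineage might just be a copy picked more often from oyster libraries. Bootstrapping would happily support it.

So I need copy types before anything else. Environmental clones cannot tell me whether variants share a cell, which means fetching individual copies from complete genomes. I will align those with everything of at least 1,400 bases and look for within-strain differences that recur as blocks across strains. Then I will type both the clones and the database matches, parking doubtful ones.

I will keep whichever type dominates the references. Losing about a third would be unsurprising, but I need that count for each host. A large second type gets analyzed on its own.

After that, I will realign in MAFFT Q-INS-i with Hahella and Zooshikella. Would one tree now suffice? No, because methods can still differ on around two-thirds of their splits. I need parsimony and maximum likelihood, each with 1,000 bootstraps, and a Bayesian run checked for convergence. GTR plus gamma will serve for the latter two. For fully resolved pairs with n tips, I will calculate relative RF distance as the splits unique to either tree divided by 2(n − 3).

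My claims will come from the strict consensus alone, preferably from clades found in several animals, on both islands, and in other people's collections.

The single reads come last. I will drop other types, flag reads missing the diagnostic blocks, and assign the rest with a naive Bayesian classifier trained on my clades, requiring 80% confidence. Unassigned reads may simply be uninformative.

Finally, I cannot say how badly pooling would mislead, so I will map host and type onto an unfiltered tree. Agreement cannot exclude shared bias, and my conclusions must stay at broad host groups.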